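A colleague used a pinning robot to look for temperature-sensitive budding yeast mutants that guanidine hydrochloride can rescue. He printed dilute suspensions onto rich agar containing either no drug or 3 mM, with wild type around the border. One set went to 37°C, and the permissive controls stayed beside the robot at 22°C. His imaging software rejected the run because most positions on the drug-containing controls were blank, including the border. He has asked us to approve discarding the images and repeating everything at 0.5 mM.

Keep the 37°C images, and establish a separate dose for the permissive controls. Guanidine at 3 mM barely affects wild type at 30°C and is usable at 37°C, but near 22°C it can prevent colony formation. Dilute inocula are especially vulnerable. Lowering the dose everywhere could therefore lose real rescues.

1. Score the existing 37°C plates, checking that wild type grew. Retest mutants that grew better with drug than without.

2. Move the controls to an incubator at 30°C if the mutants tolerate it, or otherwise to their warmest permissive temperature.

3. At that temperature, print serial dilutions of wild type and representative mutants on 0, 0.5, 1, 2 and 3 mM. Include the screen's actual density, since a heavy streak can grow where dilute cells fail. Put wild type on the same plate batch at 30°C, where normal growth argues against faulty agar.

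4. Image at matched times, then incubate longer to separate delay from failure. In countable spots, divide colonies with drug by colonies without, correcting for dilution. Take the highest dose that reliably yields isolated colonies.

5. If the controls must also inhibit Hsp104, passage a prion reporter through single colonies at that dose and temperature. Score curing on drug-free medium against an untreated control. If no dose allows both growth and inhibition, use dominant-negative Hsp104.

6. To compare sensitivities, divide each strain's growth with drug by its growth without, and compare with the wild-type ratio at the same temperature. Lower the dose first if wild type barely grows. Credit an effect to Hsp104 only if deleting the gene reproduces it without guanidine.

The cold effect is known from qualitative plate assays on a few strains, with no established temperature cutoff, so the pilot must decide the conditions for this array.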